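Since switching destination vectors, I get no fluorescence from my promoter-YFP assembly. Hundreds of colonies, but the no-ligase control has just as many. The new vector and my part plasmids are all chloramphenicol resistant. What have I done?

Most likely you are recovering your part plasmids. They share the new vector's resistance, so chloramphenicol no longer selects against them, and any that escape cutting transform very efficiently. The matching no-ligase count says that nearly all your colonies come from plasmid that needed no assembly.

The possibilities, in order, are these:

1. Part plasmids are carrying through. The lasting fix is a destination with a different marker, such as kanamycin. To keep this vector, PCR amplify the parts with their restriction sites, treat with DpnI and purify, or gel purify the digested inserts.

2. The destination is surviving uncut. Check that it uses the same enzyme as your parts, since BsaI and BsmBI often alternate between Golden Gate levels. Digest about 300 ng and run it beside uncut DNA. Do the same with a part plasmid, because hundreds of survivors could also mean tired enzyme.

3. The assembly is failing as well, hidden by that background. Simulate it with the new map to confirm that the vector's overhangs match your outermost parts, and use fresh ligase buffer.

To tell these apart, miniprep six colonies and run a diagnostic digest beside the starting plasmids, or send them for whole-plasmid sequencing. If the destination has a colored dropout, just look at the no-ligase plate: colored colonies are destination, and white ones are part plasmids.

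Assuming this is Golden Gate, repeat with about 25 fmol of vector and 50 fmol of each part, for 30 cycles of 37 °C and 16 °C at five minutes each. Finish with fresh enzyme for 30 minutes at its cutting temperature, then 80 °C for 20 minutes, to linearize leftover donors. This requires a product with no remaining sites. The no-ligase plate should then be nearly empty.

Before discarding your plates, check them under blue light, as a rare yellow colony could save you the rebuild. If you need the construct quickly, go back to the old destination.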